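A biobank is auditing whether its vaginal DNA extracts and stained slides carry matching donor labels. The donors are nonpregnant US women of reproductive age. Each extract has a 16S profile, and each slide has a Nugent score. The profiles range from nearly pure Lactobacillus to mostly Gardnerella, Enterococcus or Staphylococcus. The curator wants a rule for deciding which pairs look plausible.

Begin with what each assay records. Ignoring amplification and copy-number bias, the Lactobacillus read fraction is L/T, where L counts lactobacilli and T counts all bacteria. Microscopy instead scores cells per field. Since T is unknown, L/T cannot determine that count.

Imagine fields averaging three Lactobacillus-like rods and 297 cocci. Lactobacilli make up 1%, so treating them as absent predicts four points. But one to four rods per field earn two points, and cocci earn none, giving a total of 2.

This mechanism is untested, and readers might also count other Gram-positive cells as lactobacilli. Either way, the relationship must be learned from paired observations.

Assign profiles to fixed reference subtypes, such as VALENCIA's. Using securely labeled pairs scored blind, calculate f(c, s) = n(c, s) / n(s), the fraction of subtype s samples in score category c. Predict the category with the largest fraction, and count donors too, because rare subtypes give imprecise estimates.

For Enterococcus and Staphylococcus dominance, expect that category to be 0–3. Such a pairing alone is no reason to suspect swapped labels.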